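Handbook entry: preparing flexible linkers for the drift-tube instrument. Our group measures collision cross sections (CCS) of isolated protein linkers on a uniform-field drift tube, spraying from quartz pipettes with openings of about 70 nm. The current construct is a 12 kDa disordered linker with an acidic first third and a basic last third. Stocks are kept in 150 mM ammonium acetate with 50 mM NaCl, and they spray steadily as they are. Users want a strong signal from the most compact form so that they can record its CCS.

A quick run straight from the stock would understate the compact population and might miss it altogether. Salt screens the attraction between the acidic and basic regions, so the chain opens in solution and emerges as more extended, more highly charged ions. Any tightening by sodium adducts is too small to offset this.

1. Map the charges of each new construct. Opposite blocks predict expansion with salt, whereas folded proteins, chains dominated by like-charge repulsion and specific metal binders may do the reverse.

2. Calculate ionic strength as I = ½Σcᵢzᵢ², summing concentration times squared charge over all ions. Ammonium acetate counts, because it screens before it evaporates. Our stock comes to 200 mM.

3. **Exchange into about 20 mM ammonium acetate with no NaCl, if the sample tolerates it.** This step matters most. Removing only the NaCl would leave three quarters of the ionic strength.

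4. Test other buffer chemistries separately. Tris may favour compact ions and phosphate extended ones, in ways that ionic strength alone cannot predict.

5. Hold the tip size and gentle source settings constant, so that differences reflect the solution. Record mobility for every charge state in both the stock and the dilute buffer.

6. Normalise each CCS distribution to unit area, multiply it by that state's share of spectral intensity, and sum. Compare the mean and compact fraction across replicates. One state alone hides movement between states.

7. Choose an intense, low-charge ion whose measured mobility is compact, since charge alone does not establish shape.

8. Check that the shift began in solution. CCS should barely vary with adduct count, and a folded protein of similar mass should not expand. NMR diffusion or coarse-grained simulations can confirm the direction.

The evidence for this procedure is narrow, so repeat the checks for each construct. Report relative population shifts, because kinetically trapped ions are not exact solution structures.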